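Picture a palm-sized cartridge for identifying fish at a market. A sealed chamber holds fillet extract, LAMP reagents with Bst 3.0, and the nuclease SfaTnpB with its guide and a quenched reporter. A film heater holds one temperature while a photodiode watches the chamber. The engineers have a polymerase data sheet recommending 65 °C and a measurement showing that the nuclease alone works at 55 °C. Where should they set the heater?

They should probably go below both numbers, to around 46–48 °C. Remember that one activated nuclease cuts reporter after reporter. Product too scarce for a gel can therefore light the chamber, provided the nuclease keeps working, and in the full mixture it can fail at temperatures it tolerates alone. So run complete cartridges from 42 to 54 °C, comparing photodiode readings against blanks. Dilute primers and polymerase if they suppress cutting, then choose the setting that reliably detects the least DNA. My estimate rests on limited evidence, so verify it in the cartridge.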